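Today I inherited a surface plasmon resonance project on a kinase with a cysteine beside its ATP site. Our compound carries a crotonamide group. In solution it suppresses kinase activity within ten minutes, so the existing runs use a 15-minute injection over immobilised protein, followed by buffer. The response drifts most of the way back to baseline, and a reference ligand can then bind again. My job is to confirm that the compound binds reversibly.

I must compare about 1 and 12 hours of exposure before washing. This mild electrophile could fill the site quickly yet need hours to bond, so rapid inhibition cannot justify a brief injection. After each washout, I will divide reference ligand binding by that on an equally aged vehicle surface, allowing for protein loading. Stable, substantial recovery means reversible over that interval. A fall towards zero suggests slow permanent attachment, which I would check by mass spectrometry. Twelve hours is only a starting guess, and both protein and compound must survive it.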